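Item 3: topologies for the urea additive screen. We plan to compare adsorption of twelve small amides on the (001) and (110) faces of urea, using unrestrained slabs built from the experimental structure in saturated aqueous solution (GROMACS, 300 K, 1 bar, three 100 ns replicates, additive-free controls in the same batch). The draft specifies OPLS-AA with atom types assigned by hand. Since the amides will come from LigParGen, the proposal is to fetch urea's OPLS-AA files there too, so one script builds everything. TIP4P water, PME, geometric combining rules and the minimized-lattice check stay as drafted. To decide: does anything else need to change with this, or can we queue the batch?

A urea molecule at the slab surface stays put only if its neighbors hold it about as well as the solution would. With no restraints, that balance rests on the force field, especially the charges behind its hydrogen bonds. Assigning types by hand lets you use the OPLS parameters specific to urea. LigParGen supplies OPLS-AA bonded and Lennard-Jones terms but generates CM1A-based charges, so the same label would give you a different urea.

Follow that molecule into the run. During minimization it slides into the nearest energy minimum, with no thermal motion to carry it out, so the lattice can pass your check even if it is too weakly bound. Then it meets water and warms to 300 K. If the new charges have shifted the solubility, your solution is no longer saturated, and the surface starts shedding or gaining molecules. It could also lose its packing. An amide arriving tens of nanoseconds later would find something quite unlike the face you built, yet still yield an adsorption number. That outcome is a risk rather than a certainty, but nothing before submission tests for it, and the additive-free controls would reveal it only once 72 additive runs were committed.

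The amides are less troubling, since they need not sustain a crystal and a common charge scheme suits a comparison. Their files are compatible with geometric combining rules, and TIP4P and PME remain reasonable. Nor does automation require the switch, because the script can simply include a fixed urea topology.

So keep the hand-assigned, urea-specific parameters for both slab and dissolved urea, and use LigParGen only for the amides. Since even that model need not reproduce experimental solubility, run the already planned additive-free controls first. If both faces stay ordered and the number of crystalline molecules levels off, queue the rest. If an ordered slab steadily shrinks or grows, adjust the dissolved concentration and repeat; if its interior disorders, replace the urea model before screening.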